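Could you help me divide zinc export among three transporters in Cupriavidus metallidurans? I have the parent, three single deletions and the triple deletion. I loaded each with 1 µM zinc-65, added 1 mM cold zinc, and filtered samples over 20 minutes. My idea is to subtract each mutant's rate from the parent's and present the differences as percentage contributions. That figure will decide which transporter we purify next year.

Hold off on the subtraction until you know what 1 mM zinc does to each strain. The parent may tolerate it while a deletion strain fills with zinc. That surplus can inhibit the cells and dilute their tracer, trimming apparent efflux by something like 40% relative to a tenfold weaker chase. Your subtraction would credit that extra loss to the missing transporter.

First, obtain a zinc growth IC50 for all five strains in matching medium. Do not borrow the parent's value, since the triple mutant's could be over a hundred times lower.

Second, rerun the assay at several doses, starting around a tenth of each strain's IC50. Include a shared dose that the most sensitive strain tolerates, provided it still greatly exceeds your tracer. Lower the tracer if necessary.

Third, collect cells for ICP-MS before and after every chase. Parallel cultures loaded with zinc-67 will show retained label and total zinc together. Reject any dose at which total zinc climbs steeply and label leaves more slowly. Such a result does not prove that less zinc is exported, as the label now represents a smaller share of what leaves.

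Fourth, allow for tracer that keeps entering. Its uptake continues at (Km + L)/(Km + L + U) of the unchased rate, with L for tracer and U for cold zinc. If the uptake Km were 100 µM, a 50 µM chase would leave about two thirds, making yours a net rate. Add a 100 µM EDTA arm to limit uptake without supplying zinc.

Fifth, fit C(t) = C0 × exp(−kt). Tabulate k × C0, k and the fraction retained beside unchased controls, and flag any C0 that exceeds the measured load.

Choose the transporter whose deletion has a consistent effect under conditions without overload. Treat percentages as approximate, because transporters can compensate for one another. The slowdown rests on limited evidence and may be absent in your well-defended strains, which the dose series will reveal.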